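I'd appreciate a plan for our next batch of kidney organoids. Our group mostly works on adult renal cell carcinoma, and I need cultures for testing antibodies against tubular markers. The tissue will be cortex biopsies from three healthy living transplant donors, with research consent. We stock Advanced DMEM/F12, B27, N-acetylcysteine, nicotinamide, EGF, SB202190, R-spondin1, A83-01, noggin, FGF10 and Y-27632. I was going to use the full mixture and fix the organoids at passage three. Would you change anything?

I would go ahead with the full mixture. Your colleagues have reason to drop R-spondin1 and A83-01 when they start from a carcinoma, since both support normal epithelium that may displace the cancer cells. Your biopsies come from healthy donors, and normal epithelium is exactly what you want to grow. Both factors work in your favour.

1. Prepare Advanced DMEM/F12 containing B27, N-acetylcysteine at 1.25 mM, nicotinamide at 10 mM, EGF at 50 ng/mL and SB202190 at 10 µM. Treat these as conventional starting amounts. Add R-spondin1, A83-01, noggin and FGF10 at your laboratory's standard concentrations.
2. Keep the biopsies cold and process them promptly, handling each donor separately. If you can spare a fragment, fix it as a staining reference.
3. Mince and digest the rest with your usual collagenase procedure. Have 10 µM Y-27632 present throughout dissociation and for seven days afterwards to limit cell death.
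4. Wash and count the cells, then resuspend them on ice so that Matrigel makes up over three quarters of the volume. Dispense 40 µL drops holding roughly 20,000 cells each, let them set at 37 °C, and cover them with warm medium.
5. Replace the medium every two or three days. Passage at 1:2 or 1:3 when the drops become crowded, letting each donor's growth set the timing.
6. Freeze some material early and screen for mycoplasma, as replacement biopsies will be hard to obtain.
7. At passage three, fix the organoids and confirm renal epithelial identity with established PAX8 and cytokeratin stains. Run your candidate antibodies alongside the reference tissue and a control without primary antibody.

Cultured tubular cells do not express every marker of mature kidney. If an antibody leaves the organoids blank, look at its staining of the reference tissue before you reject it.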